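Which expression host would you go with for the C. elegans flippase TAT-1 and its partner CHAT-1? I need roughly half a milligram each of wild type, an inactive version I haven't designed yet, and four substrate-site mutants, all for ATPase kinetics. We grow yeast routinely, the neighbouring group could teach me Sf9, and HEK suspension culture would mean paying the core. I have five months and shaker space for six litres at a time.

I'd go with Saccharomyces cerevisiae. You already grow it, six constructs are cheap to handle in parallel, and it has produced active flippases from both yeast and animals. I don't know of a dependable yield for TAT-1 with CHAT-1, so give wild type a six-week trial before committing.

Co-express codon-optimised genes from one GAL1/GAL10 plasmid in a protease-deficient strain. Put a cleavable GFP and Twin-Strep tag on TAT-1, trying both ends, and a small, different tag on CHAT-1. Induce with 2% galactose for 18 to 24 hours, comparing 20 and 28 °C. Screen DDM and LMNG, with and without cholesteryl hemisuccinate, by fluorescence size-exclusion chromatography.

Continue if the subunits co-elute, CHAT-1 is glycosylated, and you see phosphatidylserine-stimulated ATPase activity that vanadate or beryllium fluoride blocks. You need about 0.1 mg of purified complex per litre to get each construct from one six-litre run. Half that is manageable with two runs each, but much less would squeeze out your kinetics and repeat preps.

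For the inactive version, change the glutamate of the DGET motif to glutamine, which blocks dephosphorylation and is the likelier option to purify like wild type. Changing the phosphorylated aspartate to asparagine can sharply lower expression of both subunits, which could put half a milligram beyond your shaker space, so make that mutant only if you need to prevent phosphorylation. TAT-1 may behave differently, so before scaling up either mutant, blot equal amounts of membrane protein from small cultures for both subunits beside wild type.

Clone everything during the pilot, then aim to finish production by the end of month four, freezing membranes as you go. Split each construct into at least two independent purifications, and normalise the lipid-stimulated rates to the TAT-1 band.

Sf9 is the better choice if yeast gives aggregated, unpaired or inactive protein. Learning it and raising virus will take around six weeks, so build a dual-expression wild-type construct now and ask your neighbours to help test it alongside the yeast. I'd pay for HEK only if both disappoint, or if a small transfection shows a yield high enough to justify six preps.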